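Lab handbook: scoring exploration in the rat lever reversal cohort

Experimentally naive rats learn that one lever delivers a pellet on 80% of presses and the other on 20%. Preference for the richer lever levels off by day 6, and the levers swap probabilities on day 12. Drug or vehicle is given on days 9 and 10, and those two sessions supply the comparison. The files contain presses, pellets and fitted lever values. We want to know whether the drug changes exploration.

1. Check the session dates. After a reversal, lingering habit can produce lower-value presses that pass for exploration. Our sessions precede the first swap, so habit and value agree and the usual score applies.

2. Take both fitted values before each press, because the rat has not yet seen that outcome. Omit ties, where neither lever is lower.

3. Divide lower-value presses by all remaining presses to get each rat's exploration score.

4. Compare drug with vehicle using one score per rat, since presses from one animal are not independent.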